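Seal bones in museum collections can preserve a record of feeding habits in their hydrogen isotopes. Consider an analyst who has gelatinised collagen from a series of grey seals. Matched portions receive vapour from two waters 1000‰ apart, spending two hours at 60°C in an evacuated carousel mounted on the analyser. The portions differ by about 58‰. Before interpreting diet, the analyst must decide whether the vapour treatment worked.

Most people would first look up collagen's exchangeable hydrogen, find 17–25%, and perhaps halve it for the gentle heating. That predicts a separation of 85–125‰ and makes this run look incomplete. Those percentages, however, derive mainly from offline equilibration, in which samples may regain moisture before analysis. For the online treatment described, the working expectation is about 6%, within roughly 5–10%. A separation of 58‰ is ordinary.

Determine each specimen's fraction as f = (difference between portions) / (α × difference between waters), stating the fractionation factor α. With α = 1, f is 0.058 here. Then obtain δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000.

Run quality is judged from keratin standards, caffeine and sealed reference waters. Fractions near zero call for a check of vapour delivery, and those well above 11% for a check of moisture or contamination. Because laboratories do not all agree, confirm the typical fraction with replicates on your own instrument.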